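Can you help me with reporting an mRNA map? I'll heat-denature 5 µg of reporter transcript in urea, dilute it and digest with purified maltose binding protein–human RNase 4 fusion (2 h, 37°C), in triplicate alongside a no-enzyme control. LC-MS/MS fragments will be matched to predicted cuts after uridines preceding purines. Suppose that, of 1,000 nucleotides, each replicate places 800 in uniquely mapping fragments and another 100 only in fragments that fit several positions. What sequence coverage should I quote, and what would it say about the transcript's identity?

My first question is whether the predicted cuts apply to a fusion enzyme. Maltose binding protein is bulky, but RNase 4's preference for uridine followed by a purine comes from its own binding pockets. A tethered partner might slow digestion, but it is unlikely to reshape those pockets. A change large enough to undermine the map would also be hard to square with 80% of the transcript matching uniquely in every replicate, so I'd dismiss that concern.

Next I consider the 100 ambiguous nucleotides. A fragment that fits several positions shows that its sequence is present, but it doesn't show which copy supplied it. Counting all those positions as confirmed would overstate the evidence by ten percentage points.

I would quote 80% sequence coverage from uniquely mapping fragments (800 of 1,000 nucleotides in each of three replicates), adding separately that it reaches 90% when multiply mapping fragments are included. If the replicates cover different positions, label any pooled figure as such. With those fragments absent from the no-enzyme control, this is strong evidence that the sample contains the intended reporter, since an unrelated RNA would not produce so many matches. It doesn't verify every base: 10% is ambiguously placed and 10% is unobserved, as is normal when some fragments are too short or long to identify. A small change in those regions could be missed, and coverage alone doesn't establish purity or that every molecule is full length.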